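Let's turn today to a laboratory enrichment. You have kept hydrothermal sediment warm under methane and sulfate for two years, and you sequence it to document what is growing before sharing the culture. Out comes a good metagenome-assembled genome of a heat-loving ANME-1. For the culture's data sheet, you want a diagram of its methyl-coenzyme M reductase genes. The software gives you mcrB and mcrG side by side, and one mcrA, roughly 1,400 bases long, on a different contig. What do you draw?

Before you draw anything, look at the DNA that has no gene arrow over it. Take everything from mcrG to the end of its contig and run blastx against full-length ANME-1 McrA. It has to be raw DNA, because a fragment that was never called isn't in your protein file.

Why expect a fragment? Some ANME-1 have an operon mcrA of about 1,700 bases and a near twin elsewhere, about 300 shorter. That repetition can plausibly break the assembly inside the operon, and then only the twin gets annotated.

Now visit your short gene. Does it have sequence on both sides? Then a contig boundary didn't shorten it. Is it flanked by XerC/XerD-type integrases? That's the recurring signature of the extra copy.

Next, align both pieces to a full-length reference. Halves of one gene should complement each other. Pieces covering the same positions, with different neighbors, point to two loci.

With the fragment and the integrases, draw a probable mcrBGA operon and a separate truncated mcrA. Our knowledge here comes from just a few assembled genomes, so test your drawing by PCR on the culture.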